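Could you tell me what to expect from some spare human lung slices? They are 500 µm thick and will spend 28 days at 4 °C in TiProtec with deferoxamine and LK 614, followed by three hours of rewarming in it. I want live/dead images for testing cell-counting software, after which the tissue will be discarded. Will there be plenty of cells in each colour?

Staining after such long storage gives me pause, because a sign of survival exaggerates success when it is taken to mean that cells still work. By four weeks, those iron chelators leave lung slices with roughly a fifth of the metabolic activity they would otherwise have, and the dyes do not reveal it.

To mislead you, though, the stain would have to be standing in for some further function. Your software needs only the stained cells themselves. Metabolism may well be poor, but that cannot change whether the program counts an image correctly.

Expect viability around 60% of the fresh level, with wide variation, so both colours should usually be plentiful. Keep your solution as it is, and stain and image as planned.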